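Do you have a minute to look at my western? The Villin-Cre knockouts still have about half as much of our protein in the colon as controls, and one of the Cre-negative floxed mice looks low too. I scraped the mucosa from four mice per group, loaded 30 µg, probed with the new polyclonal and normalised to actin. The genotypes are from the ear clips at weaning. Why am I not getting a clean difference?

My best bet is that the remaining protein comes from non-epithelial cells. Scrapes include stroma, immune cells and some muscle, which Villin-Cre doesn't target. That wouldn't readily explain the low control, though, so I'd consider three other things:

- Germline deletion can occur with Villin-Cre, so your low control may be flox/null, which routine genotyping can call flox/flox. Retest the ear DNA, including the parents', with primers for the deleted allele, and replace affected breeders.
- Recombination can be patchy in the colon, especially distally. Sample proximal and distal colon separately, with ileum for comparison.
- The new polyclonal may recognise another protein of similar size. Check it against a known null lysate or a second antibody.

Run the PCR first, since a deleted band in a Cre-negative ear shows germline deletion. Then isolate crypts with 10 mM EDTA in PBS for 30 to 45 minutes on ice, followed by vigorous shaking. Load 10 to 15 µg and normalise to total protein, because actin often saturates at 30 µg and can hide an underloaded lane. Probe for EpCAM and vimentin to check purity.

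If the band disappears, it was the scrape. If it persists, qPCR for the floxed exon in crypt DNA will separate incomplete deletion from an antibody problem.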